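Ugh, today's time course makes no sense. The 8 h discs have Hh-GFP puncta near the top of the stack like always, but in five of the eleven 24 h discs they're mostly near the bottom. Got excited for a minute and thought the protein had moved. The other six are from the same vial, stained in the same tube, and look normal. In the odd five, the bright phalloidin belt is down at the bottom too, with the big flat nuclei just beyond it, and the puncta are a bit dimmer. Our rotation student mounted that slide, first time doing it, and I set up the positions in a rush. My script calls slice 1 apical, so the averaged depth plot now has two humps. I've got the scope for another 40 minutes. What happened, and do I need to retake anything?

Those five discs are almost certainly mounted the other way up. The phalloidin belt marks the apical surface and the big flat nuclei are the peripodial layer just beyond it. Both moved with the puncta, so your Hh-GFP is still apical. It's probably dimmer because you're imaging through more tissue.

You don't need to retake anything for the depth profile, provided the stacks are complete. With your 40 minutes:

- Check that each of the five runs through the belt and into the peripodial nuclei. Retake any that are clipped, with a few extra microns at each end.
- Check the orientation of the other discs, including the 8 h set.
- Spend any remaining time on spare, correctly oriented 24 h discs at the same settings.

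Afterwards, reverse the slice order for the five and align every profile to the phalloidin peak. The two humps should merge. Reversing won't recover lost signal, so use the six normal discs and any new ones for comparing intensity or puncta counts.

For the next slide, show the student how to turn the discs peripodial side towards the coverslip before lowering it. It's easy to miss on a first attempt.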